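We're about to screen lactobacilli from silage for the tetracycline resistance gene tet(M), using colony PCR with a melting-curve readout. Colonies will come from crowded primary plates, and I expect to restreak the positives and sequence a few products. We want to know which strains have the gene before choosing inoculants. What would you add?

Measure how much tet(M) each positive contains. Use qPCR on extracted DNA, normalize to a single-copy chromosomal gene, and compare with a verified carrier.

Coagulase-negative staphylococci can give authentic enterotoxin amplicons from a thousandth of carrier levels or less, with traces sometimes persisting through five restreaks. That is reason to check your lactobacilli, since neither melting temperature nor sequence measures abundance.

The separation may be less tidy in your genus or with plasmids, so sequence the genomes of doubtful strains. Exclude strains as carriers when tet(M) reaches carrier abundance or is in the assembly.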